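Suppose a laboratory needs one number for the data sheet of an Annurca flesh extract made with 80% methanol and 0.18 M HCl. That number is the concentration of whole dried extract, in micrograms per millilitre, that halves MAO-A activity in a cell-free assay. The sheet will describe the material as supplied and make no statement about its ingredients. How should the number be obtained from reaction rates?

Such extracts retain thaumatin-like protein, and the fraction containing it inhibits MAO-A. That matters when someone assigns the extract's activity to its polyphenols. This sheet describes the whole material, so the calculation can proceed from the crude extract.

1. Let c be the mass of dried extract per unit assay volume. A component making up a mass fraction w is present at concentration wc. For a given batch, choosing c therefore fixes the concentration of every component.

2. Each well's signal changes through enzyme activity and background processes. Subtract the slope of an enzyme-free well containing the same amount of extract to obtain v(c). This step assumes that signal remains proportional to product, which a product standard added to extract can confirm.

3. Measure the corrected rate without extract, v(0), at the same pH, solvent content, substrate concentration and enzyme concentration. Use the initial, linear part of each trace.

4. Calculate the remaining activity as a(c) = v(c)/v(0). This ratio already includes every inhibitor present and any interactions among them. Nothing has to be assumed about their separate contributions.

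5. Measure replicate dilutions spanning weak to nearly complete inhibition. Assuming an ordinary sigmoidal response, fit a(c) = 1/[1 + (c/K)^h], where h describes the steepness.

6. Set a(c) to one half. Then (c/K)^h = 1, so c = K. The fitted K is the IC50 in the same mass units as c.

No step requires knowing which molecule inhibits. Removing protein would change the composition fixed in the first step, and the answer would describe a different material from the one supplied. Assay the extract crude and print K as its whole-extract IC50, together with the assay conditions.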